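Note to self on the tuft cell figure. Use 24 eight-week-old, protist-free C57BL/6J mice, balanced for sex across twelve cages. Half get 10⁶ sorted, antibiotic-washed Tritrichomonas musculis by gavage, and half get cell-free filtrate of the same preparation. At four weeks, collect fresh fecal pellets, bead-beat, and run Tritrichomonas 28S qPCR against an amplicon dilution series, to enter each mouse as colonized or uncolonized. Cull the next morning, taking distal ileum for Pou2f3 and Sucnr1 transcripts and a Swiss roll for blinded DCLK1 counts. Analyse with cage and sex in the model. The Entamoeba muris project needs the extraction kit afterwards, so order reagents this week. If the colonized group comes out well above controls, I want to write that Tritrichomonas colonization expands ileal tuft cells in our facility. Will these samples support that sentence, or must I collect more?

The sentence makes a causal claim, so I need to know whether anything besides the protist could separate the groups. Bacteria or soluble material in the inoculum could, but sorting and antibiotic washing reduce that, and the filtrate controls for what passes the filter. Shifts in resident bacteria after colonization would be part of its effect, and I am not claiming a direct mechanism.

Could I misclassify mice? Tritrichomonas is shed abundantly in feces, four weeks allows ample time to establish, and the pellets are taken the day before the cull. An amplicon standard would be a weak basis for counting organisms, because rDNA is multicopy, but I only need presence or absence. Cecal counts would add little. Spread into control cages would show up in the same qPCR.

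Entamoeba muris might matter if it came in with the inoculum, but the recipients are protist-free, the organisms are sorted, and another project needing the kit is no evidence that these mice carry it.

Could the readout mislead? Transcripts alone could reflect more expression per cell, but blinded DCLK1 counts measure the cells directly, with Pou2f3 and Sucnr1 as corroboration. Distal ileum is the tissue I name. Cagemates share organisms through coprophagy, so treatment goes by cage and my replication is effectively six cages per arm. That is reasonable for a large effect, and cage and sex are already in the model.

None of this leaves a gap that another sample needs to fill. If the gavaged mice are colonized, the controls stay negative and the DCLK1 counts are clearly higher, I am confident I can write that Tritrichomonas colonization expands ileal tuft cells in our facility. I will order the reagents and run it as planned.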